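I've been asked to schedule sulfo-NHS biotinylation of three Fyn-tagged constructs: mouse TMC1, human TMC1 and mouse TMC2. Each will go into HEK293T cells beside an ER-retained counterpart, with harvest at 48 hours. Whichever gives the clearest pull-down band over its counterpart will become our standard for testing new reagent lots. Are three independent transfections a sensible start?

I'm comparing different proteins through one reactive group, and a protein that hides that group looks less abundant than it is. Mouse TMC1 is just such a case. It reaches the surface but labels weakly, probably because its outer lysines are inaccessible. If I were ranking delivery, I'd need confocal overlap with a membrane marker, backed by fractionation.

But that error requires me to translate band strength into surface amount, and this job never does. We want a dependable band for testing reagent. A construct that labels badly is a poor standard whether it is hidden or absent.

I'll book three transfections, biotinylate as usual, and choose the construct that stands most consistently above its counterpart. Mouse TMC1 will probably lose despite being at the surface, and for this purpose it should.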